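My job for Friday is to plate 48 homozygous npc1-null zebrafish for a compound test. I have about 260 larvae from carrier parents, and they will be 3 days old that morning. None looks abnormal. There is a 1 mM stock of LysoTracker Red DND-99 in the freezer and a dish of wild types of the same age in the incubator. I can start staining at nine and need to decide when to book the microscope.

Most people would book ten o'clock, to catch the signal at its strongest. But mutants are only a little brighter then, so I would plate siblings that could later pass for rescued fish. I need the siblings to lose their dye first.

After two rinses, both dishes go into 1 µM dye for an hour in the dark. I will rinse three times and then **leave them in dye-free egg water for two hours**, covered, at 28.5°C. That puts my booking at about a quarter past twelve.

Using 0.16 mg/ml tricaine, I will check the wild types first. If their olfactory placodes, just ahead of the eyes, still glow, everything gets fresh water and more time. Once they are dim, I will pick the larvae with persistently bright placodes, rinse them and plate them.

I expect around 65, and far more would suggest incomplete washout. The method has had little validation, so I will genotype some bright and dim spares, plus any fish that later seems rescued.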